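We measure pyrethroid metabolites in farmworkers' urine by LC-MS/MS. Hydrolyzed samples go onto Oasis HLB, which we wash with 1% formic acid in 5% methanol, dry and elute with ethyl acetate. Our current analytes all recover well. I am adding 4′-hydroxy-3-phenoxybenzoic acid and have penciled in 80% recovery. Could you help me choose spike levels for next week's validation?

Pencil in about 10% instead. Under these conditions HLB can lose nearly all of this phenolic acid while related metabolites recover well, whereas Bond Elut Plexa can recover it fully. The evidence is limited, so compare the two before choosing levels.

On each sorbent, run pooled urine as blanks, three aliquots spiked before extraction and three spiked afterwards. Include the whole panel, because polar neutrals can favor HLB just as strongly. Percent recovery is 100 × pre-extraction spike area / post-extraction spike area. Use a labeled analog for anything already in the pool.

If recovery is low, analyze the load effluent, the wash and a second elution with methanol. Analyte in the first two means poor retention, and analyte in the last means incomplete elution. Change the sorbent or eluent accordingly, since larger spikes will not help your farmworkers' samples.

Finally, divide the post-extraction spike area by a solvent standard's area in both dilute and concentrated urines. Set spike levels from this matrix factor multiplied by fractional recovery.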